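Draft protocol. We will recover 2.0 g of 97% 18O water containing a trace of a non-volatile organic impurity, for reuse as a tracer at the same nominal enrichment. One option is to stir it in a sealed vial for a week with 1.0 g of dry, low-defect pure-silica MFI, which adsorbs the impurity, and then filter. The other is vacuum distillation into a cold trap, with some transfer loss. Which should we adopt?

Comments. The first option treats a solid as inert because it takes up little of the liquid. Yet a small amount of liquid, passing in and out while bonds open and re-form, can carry many atoms between the two. Low uptake sets no limit on that traffic.

Here the zeolite is a store of ordinary oxygen, about 33 mmol against the water's 100 mmol. If a third of it takes part, the water falls from 97% to roughly 87% 18O. It would come back clean but diluted, and later experiments would underestimate oxygen incorporation.

Hydrophobic pure-silica zeolites do exchange their framework oxygen with liquid water at room temperature, even without detectable silanols. For MFI, expect roughly 35% in a stirred week, depending on the preparation. An unchanged diffraction pattern or 29Si spectrum would be no reassurance. Choose distillation.

1. Dry the apparatus thoroughly, and keep the zeolite out of it.
2. Freeze and degas the water, then distil it to completion under static vacuum into the cold trap.
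3. Confirm that the impurity is gone, and measure the 18O content before reuse.
4. Re-assay any stock that has already stood over a silica zeolite.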